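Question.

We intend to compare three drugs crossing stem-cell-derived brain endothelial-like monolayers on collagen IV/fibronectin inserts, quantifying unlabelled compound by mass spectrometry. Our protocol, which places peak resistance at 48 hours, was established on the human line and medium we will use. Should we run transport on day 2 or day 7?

Model answer. Fluorescent tags can change how a drug crosses, but these compounds carry none.

An early, fixed endpoint raises another question, because a date taken from quick cells can catch slower ones half finished and make them seem defective. That happens when the human schedule is applied to cells from mouse embryonic stem cells. Even on their preferred collagen IV/fibronectin, they need daily feeding until a plateau within days 5–10, and earlier leakage inflates permeability.

The error requires a mismatch between the cells that set the date and the cells being tested. Here they are the same line in the same medium, so 48 hours is their own peak, and waiting would take them past it. Run transport on day 2, with the usual resistance reading and blank inserts.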